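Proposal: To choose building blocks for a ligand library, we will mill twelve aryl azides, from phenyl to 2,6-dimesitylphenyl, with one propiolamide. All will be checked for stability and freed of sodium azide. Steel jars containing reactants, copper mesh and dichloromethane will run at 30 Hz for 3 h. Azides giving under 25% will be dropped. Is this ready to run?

Review: Candidates of very different speeds face one cutoff, which tends to label the slowest as inert. Worms lacking two sensory regulators, for example, seem unable to avoid quinine when tested on the single mutants' schedule, yet respond later. Your latecomers would be the bulkiest azides, so the library could lose its most crowded ligands needlessly.

The recipe adds to that risk. Counterintuitively, metallic copper can benefit from sodium ascorbate, by an unconfirmed mechanism. Although the evidence is sparse, a brief run without it can understate a bulky pair's attainable yield severalfold. Please add one equivalent to every jar, follow conversion by internal-standard NMR at 3, 6 and 8 h, and apply your threshold only after each reaction has levelled off.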